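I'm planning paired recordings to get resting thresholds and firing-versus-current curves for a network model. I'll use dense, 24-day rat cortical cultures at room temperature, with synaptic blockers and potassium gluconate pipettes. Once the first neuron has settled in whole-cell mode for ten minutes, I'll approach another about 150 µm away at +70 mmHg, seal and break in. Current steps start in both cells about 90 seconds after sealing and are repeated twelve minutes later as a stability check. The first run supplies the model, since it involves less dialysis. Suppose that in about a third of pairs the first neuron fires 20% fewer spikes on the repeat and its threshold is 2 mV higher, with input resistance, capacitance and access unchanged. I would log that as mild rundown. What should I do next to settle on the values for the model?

Stable access makes a deteriorating electrode connection unlikely, and stable input resistance and capacitance argue against a leaky or damaged cell. The blockers largely remove changing synaptic drive. Dialysis could still alter voltage-gated channels without moving any of those numbers, so rundown is possible. But your comparison shows only that the two runs differ. A cell that was temporarily more excitable during the first would give the same result.

What happens just before that run? You bring in a pipette at +70 mmHg, expelling solution with dozens of times the bath's potassium concentration. At 24 days, the first neuron's dendrites and axon can easily reach 150 µm, so the stream may cross them even if it misses the soma. That could depolarize the cell or make it fire, and synaptic blockers would not prevent it. The potassium should disperse quickly after sealing, but changes in excitability following depolarization and calcium entry can last minutes. An effect in only a third of pairs would fit differences in where the processes lie.

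If that is happening, the repeat represents recovery, and you would be building the model from the disturbed run. Affected cells would enter with thresholds 2 mV too low and spike counts 25% too high, errors that a recurrent network can amplify. The second neuron offers no clean comparison, since it sat directly in the stream and has only just begun dialysing.

I can't tell which explanation is right from these data, but they predict different time courses. Rundown should progress regardless of the second pipette, whereas an approach effect should appear after its arrival and then fade.

Before logging rundown, record another dozen or so pairs with one added set of steps in the settled first neuron, just before the second pipette approaches. If excitability rises from that baseline and returns by the repeat, use the baseline and recovered values for the model. If the baseline matches the 90-second run and only the repeat falls, keep the first run as planned.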